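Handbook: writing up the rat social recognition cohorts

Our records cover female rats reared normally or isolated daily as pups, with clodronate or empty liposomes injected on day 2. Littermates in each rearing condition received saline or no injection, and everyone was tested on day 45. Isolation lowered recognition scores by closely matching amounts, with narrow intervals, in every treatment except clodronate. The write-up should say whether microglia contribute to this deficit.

1. Accept the vehicle group as the reference. It misleads when liposomes or injection combine with stress to create the impairment, but here the uninjected females are equally impaired.
2. Calculate isolated minus normally reared scores for each liposome group. Report the difference between these effects with a confidence interval, allowing for litter, because this tests prevention directly.
3. Check that clodronate spared normally reared females, since harming them could also close the gap.
4. If both checks hold, report support for microglial involvement in the effect of isolation itself. No further control cohort is needed.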